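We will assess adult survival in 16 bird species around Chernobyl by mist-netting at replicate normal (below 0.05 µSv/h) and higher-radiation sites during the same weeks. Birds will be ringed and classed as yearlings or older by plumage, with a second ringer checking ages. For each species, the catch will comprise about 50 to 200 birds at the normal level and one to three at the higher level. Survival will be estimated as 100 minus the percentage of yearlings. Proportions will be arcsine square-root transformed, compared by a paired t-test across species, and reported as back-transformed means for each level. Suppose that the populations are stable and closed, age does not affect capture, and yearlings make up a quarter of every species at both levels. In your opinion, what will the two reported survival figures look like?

True survival is 75% at both levels, which is 60° on the arcsine square-root scale. With 50 to 200 birds, each species lands within a few degrees of that, so averaging and back-transforming returns almost exactly 75%.

With one to three birds, the estimates often hit 0% or 100%. The raw proportions are still unbiased, but the transformation stretches the ends of the scale, and you will hit the top far more often than the bottom. A single bird gives 90° three quarters of the time and 0° otherwise, averaging 67.5°, which back-transforms to about 85%. Two birds give 90°, 45° or 0° with probabilities of 9/16, 6/16 and 1/16, again averaging 67.5°. Three birds average about 66°, or 83%. The higher-radiation group therefore carries an upward bias of about 7°, or ten percentage points. Adding more equally sparse species would not remove it.

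Chance is about as large as this bias. Each sparse estimate has a standard deviation of roughly 30°, giving a standard error of 7–8° across 16 species. The paired t statistic will typically be near 1, so the test will usually be nonsignificant, although false positives will exceed the nominal 5%. Roughly four surveys in five would show higher survival at the higher radiation level.

I would expect you to report about 75% at normal sites and about 85% at higher-radiation sites, with the latter commonly falling anywhere from the mid-70s to the low 90s. That apparent benefit comes entirely from transforming and averaging tiny samples. Instead, analyse the counts of yearlings and older birds with a binomial model including radiation level, species and site. Both estimates should then centre near 75%, although roughly 32 exposed birds still leave a 95% margin of about 15 points, so detecting a modest real effect will require many more.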